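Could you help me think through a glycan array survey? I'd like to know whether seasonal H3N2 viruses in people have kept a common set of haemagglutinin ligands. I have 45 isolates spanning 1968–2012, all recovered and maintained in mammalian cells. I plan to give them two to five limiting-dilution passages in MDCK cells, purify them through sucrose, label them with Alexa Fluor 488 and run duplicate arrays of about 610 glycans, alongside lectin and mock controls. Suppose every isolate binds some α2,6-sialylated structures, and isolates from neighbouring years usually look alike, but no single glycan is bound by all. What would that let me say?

Let's start with what happens between patient and slide. We might worry that MDCK cells select haemagglutinin variants, especially as limiting dilution can fix a minority clone. To erase a universal ligand, though, culture would have to abolish binding to it. MDCK cells carry α2,6 receptors, our passages are few, and we have avoided eggs, where selection is much stronger. An occasional isolate may shift, but resemblance between neighbouring years fits antigenic drift better than independent culture changes. Sequencing any isolates that alone break an otherwise shared pattern would check this.

Next we ask what a blank spot means. One weak preparation could remove a glycan from the shared set by falling below threshold. However, every isolate binds something, and the lectins show that the spots work. If different eras favour different structures at comparable overall signal, sensitivity is an unlikely explanation.

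So we can say that these H3N2 viruses kept α2,6 sialic acid recognition while their preferences for the underlying glycan changed over time, with no single ligand detectably shared among the roughly 610 tested. Since they all circulated in people, strong binding to any one of those structures appears unnecessary for spread. That conclusion covers the array, which does not contain every airway glycan.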